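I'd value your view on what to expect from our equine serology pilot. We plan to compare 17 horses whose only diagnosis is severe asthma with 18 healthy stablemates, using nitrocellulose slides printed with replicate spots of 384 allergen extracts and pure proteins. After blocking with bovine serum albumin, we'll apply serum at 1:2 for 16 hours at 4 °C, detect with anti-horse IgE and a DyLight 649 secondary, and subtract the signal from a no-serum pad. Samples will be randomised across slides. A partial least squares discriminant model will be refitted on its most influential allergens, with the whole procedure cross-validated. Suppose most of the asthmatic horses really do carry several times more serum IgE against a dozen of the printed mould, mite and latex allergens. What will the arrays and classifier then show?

You should see brighter spots for those mould, mite and latex allergens in most asthmatic horses, and the classifier should separate the groups well, though imperfectly.

A severalfold IgE difference ought to survive your protocol, since concentrated serum and overnight incubation favour detection, replicates reduce noise, and randomisation keeps slide effects from tracking diagnosis. Could other allergies or different exposure swamp it? That would take widespread competing sensitisation or groups living in different conditions. But your cases have no other diagnosis, and their healthy stablemates share their surroundings. An occasional sensitised control would add scatter without erasing a difference across a dozen allergens.

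I'd therefore expect many of that dozen to head the influence ranking, perhaps with some cross-reactive extracts and a few chance entries. Because you cross-validate the selection too, the performance estimate should be reasonably honest, if imprecise, with each horse worth about three percentage points. The likeliest misclassifications are the few asthmatic horses without raised IgE.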